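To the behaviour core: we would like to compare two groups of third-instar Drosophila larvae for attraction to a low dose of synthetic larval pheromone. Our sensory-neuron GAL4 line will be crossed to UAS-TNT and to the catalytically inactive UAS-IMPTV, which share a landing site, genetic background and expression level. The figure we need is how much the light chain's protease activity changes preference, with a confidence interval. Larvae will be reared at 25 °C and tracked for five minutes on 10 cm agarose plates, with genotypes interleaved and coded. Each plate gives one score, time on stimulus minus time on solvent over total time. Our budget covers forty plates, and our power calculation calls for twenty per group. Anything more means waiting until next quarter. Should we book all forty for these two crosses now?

Let's start with whether two crosses can give us the number we want. We might be tempted to add driver-only and effector-only controls, since insertions and background can affect behaviour. But both groups carry the same driver, landing site and background, and express the light chain at the same level. What differs is catalytic activity, which is exactly what we want to measure. Even if the inactive protein has some effect of its own, the active one should share it. Parental controls would address a different question while taking plates from this one.

Could leaky expression or altered crawling mislead us? Either could affect how we explain a difference, so we could not claim from this score alone that the larvae fail to sense the pheromone. But a preference change arising that way would still be a consequence of protease activity. Likewise, if these neurons resist the toxin, a small effect would be a valid answer about the toxin, without showing that the neurons are dispensable.

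Next we might worry that a low dose gives too little attraction to work with. That is possible, but the low dose is the condition of interest, and nothing here suggests that the assay fails at it. Solvent on the same plate supplies the reference, and an interval around zero would still limit the size of the effect.

Finally, larvae sharing a plate may influence each other, but we take one score per plate, so we are not inflating our replication. Interleaving and coding deal with drift and observer bias. Adding a third group would leave about thirteen plates each, well below the twenty our calculation requires.

So yes, we can book all forty with confidence, twenty per cross, and report the difference in mean plate score with its confidence interval.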